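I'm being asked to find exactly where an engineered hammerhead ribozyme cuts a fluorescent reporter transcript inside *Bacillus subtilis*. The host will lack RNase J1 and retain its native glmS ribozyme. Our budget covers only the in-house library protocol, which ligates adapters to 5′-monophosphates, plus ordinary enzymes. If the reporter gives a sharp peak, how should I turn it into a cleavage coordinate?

A hammerhead leaves a 5′-hydroxyl, so our ligation will miss its original end. In this host, glmS and EndoA cuts also leave hydroxyls and give monophosphate peaks two nucleotides downstream, sometimes farther for EndoA. Whether hammerhead products follow suit is an open question. If they do, I'd report the wrong bond, and if they don't, subtracting two would create an error.

I'll first compare counts at the first and third nucleotides after the known glmS cut. For the reporter, I would ideally use Rend-seq, end-enriched sequencing that captures hydroxyl ends, and confirm with the upstream fragment's 3′ end. On our budget, I'll try splitting the RNA, phosphorylating half with T4 polynucleotide kinase and ATP before ligation, and looking for a newly recovered end.

My benchmate asks, "Can you count on the kinase fixing it?" No, it still needs validating here. I'll use the treated library only if it recovers the first nucleotide after the glmS cut. If it doesn't, I'll withhold the coordinate and request funds for Rend-seq.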